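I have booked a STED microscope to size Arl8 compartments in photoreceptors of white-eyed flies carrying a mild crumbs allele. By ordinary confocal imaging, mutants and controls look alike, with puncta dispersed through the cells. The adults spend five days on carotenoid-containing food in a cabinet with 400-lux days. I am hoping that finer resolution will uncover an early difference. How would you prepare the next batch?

Brighten the cabinet first, because finer resolution cannot recover a change that never developed. This phenotype requires light, and 400 lux is probably insufficient, although the threshold is unknown. Give both genotypes five days of 12 hours at 2,100–2,500 lux and 12 hours in darkness, a cycle this mutant's retina withstands for ten days. Before using STED, check by confocal that rhabdomeres are intact and control Arl8 puncta line up near their bases. That alignment is reliable only after bright days. Calibrate intensity and duration afresh for other mutants, which may degenerate sooner.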